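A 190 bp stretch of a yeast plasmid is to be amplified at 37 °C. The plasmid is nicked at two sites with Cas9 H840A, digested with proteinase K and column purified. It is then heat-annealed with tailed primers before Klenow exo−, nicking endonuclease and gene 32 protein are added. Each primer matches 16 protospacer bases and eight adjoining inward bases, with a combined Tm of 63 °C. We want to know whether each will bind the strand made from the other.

First-round strands arise by primer extension, so their endpoints determine the overlap available to the return primer. When Cas9 remains bound, they apparently end at its inner border. The overlap is then the 3′ overhang alone, which must melt above 50 °C.

Here, protease and purification have removed Cas9. Extension therefore continues through the opposite protospacer, and the overlap is 16 + 8 = 24 bases. The ordinary nearest-neighbor Tm over all matching bases, 63 °C, is the relevant value. Both primers should bind, so use them as designed.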